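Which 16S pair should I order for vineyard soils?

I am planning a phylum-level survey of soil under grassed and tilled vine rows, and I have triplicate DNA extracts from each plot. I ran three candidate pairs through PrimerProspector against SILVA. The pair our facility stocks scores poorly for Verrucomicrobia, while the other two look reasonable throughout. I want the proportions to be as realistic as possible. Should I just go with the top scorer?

It may win, but run a pilot first. Coverage counts database sequences that pass a cutoff, whereas reads reflect competition among your own templates. Verrucomicrobia could even come out too high with the stocked pair, if your local lineages amplify better than the community average.

Rescore the pairs by plain mismatch counts, which may track sequencing better than weighted scores. Evidence for that is thin, so keep both predictions and check them.

Next, sequence the same replicated extracts with all three pairs under your final PCR conditions. Most importantly, run qPCR on those extracts for total bacteria, Verrucomicrobia and the dominant phyla, using plasmid standards and checking efficiencies and melting curves. For each group, calculate:

Ratio = read share / (group copies / total bacterial copies).

Look for ratios both above and below 1 by more than replicate variation, since one inflated phylum pushes down the rest.

Choose on qPCR agreement, richness at equal depth, reproducibility and few organelle reads. Because qPCR has biases too, check important conflicts by shotgun sequencing.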